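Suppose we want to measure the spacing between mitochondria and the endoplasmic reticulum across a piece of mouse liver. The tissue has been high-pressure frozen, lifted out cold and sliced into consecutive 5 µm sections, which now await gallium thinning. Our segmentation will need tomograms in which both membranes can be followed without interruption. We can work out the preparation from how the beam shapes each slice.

Membrane contrast depends on thickness. Thickness streaks arise behind gaps in the leading face's platinum, and gaps arise on rough faces. Yet even low-current polishing leaves grooves, probably because the beam enters through a bare, irregular top.

It follows that protection starts there. First give the top about 20 seconds of organometallic platinum. Next, polish the face through that layer at 1 nA. Finally, coat the smoothed face for about 60 seconds before thinning.

This mechanism is inferred and laboratories report mixed outcomes, so verify that your polished face is smooth before coating it.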